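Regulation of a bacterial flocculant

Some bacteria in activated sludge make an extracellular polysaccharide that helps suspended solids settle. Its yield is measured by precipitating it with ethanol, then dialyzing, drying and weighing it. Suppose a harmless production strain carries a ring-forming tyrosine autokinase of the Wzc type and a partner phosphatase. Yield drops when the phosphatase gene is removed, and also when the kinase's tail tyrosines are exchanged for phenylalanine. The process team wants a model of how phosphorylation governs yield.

The quick conclusion, that production needs phosphate to cycle on and off, may be false. It assumes that the two mutants represent opposite states, when they could represent the same one. Tail tyrosines can stabilize the ring by bonding to adjacent subunits through their hydroxyls. Phosphatase loss leaves those hydroxyls capped with phosphate, while phenylalanine eliminates them. Either can weaken the ring, so simple inhibition by phosphorylation could explain both low yields.

The deciding strain has an inactive kinase with a normal tail. To make it, align the kinase with its relatives and convert the catalytic Walker A lysine to alanine. Retain the rest of the gene, as the export machinery may depend on the protein's presence. Introduce the same change into the existing phosphatase deletion. Use that deletion throughout, because a catalytic cysteine-to-serine phosphatase need not behave identically.

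Grow the parent, both single mutants and the double mutant together in separate flasks, and weigh polymer relative to biomass. Colony texture is too insensitive. Given that phosphatase loss lowers yield, a higher yield from the inactive kinase indicates inhibition. A lower yield keeps cycling possible, although lost protein or weakened nucleotide binding must also be considered. Stimulation would have predicted a gain on phosphatase loss. If the phosphatase simply opposes this kinase, the double mutant will match the inactive single mutant.

Next, probe blots for total kinase and phosphotyrosine. A faint kinase band can accompany high output. Confirm loss of activity between the two phosphatase-deficient strains, where phosphate removal cannot conceal it.

Finally, compare the phenylalanine variant with the inactive kinase. If they differ, stop treating it as unphosphorylated, and measure oligomer masses by size-exclusion chromatography with light scattering. Run dephosphorylated wild type too, since kinases can phosphorylate themselves during expression.

The ring explanation rests on limited, indirect evidence, and some bacteria do need kinase activity for production. The final model should also allow for kinase targets other than the tail.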